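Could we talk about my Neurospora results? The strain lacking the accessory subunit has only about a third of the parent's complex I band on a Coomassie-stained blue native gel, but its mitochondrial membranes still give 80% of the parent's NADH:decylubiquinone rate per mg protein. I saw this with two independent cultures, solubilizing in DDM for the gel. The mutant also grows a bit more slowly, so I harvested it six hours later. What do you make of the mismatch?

My first suspect is Neurospora's alternative NADH dehydrogenases, unless that 80% is already inhibitor-sensitive activity. They also reduce decylubiquinone, and their contribution can change with culture age. Repeat the assay with and without 10 µM rotenone or 2 µM piericidin A, or use deamino-NADH. If the complex I rate drops to about a third of the parent's, the gel was right.

If it stays near 80%, the mutant enzyme probably works in the membrane but falls apart in DDM or during electrophoresis. Try digitonin at 4 to 6 g per g protein, counting the supercomplex bands too, and look for subcomplexes with an NADH/nitroblue tetrazolium stain. NADH:hexaammineruthenium activity in membranes gives a detergent-free estimate of content.

Next time, harvest both strains at matched growth stage.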